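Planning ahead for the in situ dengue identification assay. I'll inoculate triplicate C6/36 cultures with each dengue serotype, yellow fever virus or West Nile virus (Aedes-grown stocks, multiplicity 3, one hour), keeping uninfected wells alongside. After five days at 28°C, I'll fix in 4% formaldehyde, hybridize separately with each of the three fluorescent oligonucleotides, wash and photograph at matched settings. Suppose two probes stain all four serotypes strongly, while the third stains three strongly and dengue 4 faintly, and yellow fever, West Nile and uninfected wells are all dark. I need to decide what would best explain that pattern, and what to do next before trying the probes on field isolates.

The faint signal belongs to one combination of probe and virus, which narrows the explanation considerably. Dengue 4 stains strongly with two probes, so those cultures contain abundant viral RNA. The third probe stains three serotypes strongly, so its fluorophore and synthesis are sound.

Formaldehyde does more than hold cells in place: it modifies bases and crosslinks RNA to protein, which could mask a site. To explain this pattern, masking or local folding would have to affect just one site in just one serotype. That is possible, but less likely than mismatches, since the serotypes differ at roughly 30% of nucleotides and even one or two changes can let a short probe come off during washing. Fixative-induced fluorescence and dye sticking to cells or plastic would also have appeared in the dark wells.

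The yellow fever and West Nile wells could be dark because infection failed or washing removed the infected cells. However, nearly all the signal-bearing cells would have to be missing. Both viruses grow well in C6/36 cells, the stocks were already grown in Aedes, and five days at 28°C after a multiplicity of 3 should leave widespread infection. Failure of both across triplicates is unlikely. A bright-field image and a pan-flavivirus antigen stain of companion wells would document this cheaply.

The best reading is that all three probes distinguish dengue from the two other viruses tested, and that the third is mismatched to this dengue 4 strain. The next step is to sequence that site and align all three probes against diverse circulating dengue sequences. If mismatches are present, a matched or degenerate version should restore staining; if none are, the probe should be shifted to a more accessible site. After any revised probe has been rechecked on the same panel, field isolates can be tested, relying chiefly on the two strong probes.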